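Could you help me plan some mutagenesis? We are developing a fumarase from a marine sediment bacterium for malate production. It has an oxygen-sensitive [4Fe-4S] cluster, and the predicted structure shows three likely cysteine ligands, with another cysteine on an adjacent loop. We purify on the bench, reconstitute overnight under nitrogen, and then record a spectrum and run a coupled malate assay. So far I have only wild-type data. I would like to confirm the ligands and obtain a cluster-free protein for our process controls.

Most people would first replace one cysteine and put that variant through the existing workflow, expecting a colorless, inactive protein. However, your workflow measures only after reconstitution, which can refill a damaged site. You could see an almost normal spectrum and roughly two-thirds of the activity even though you removed a real ligand. I would proceed as follows.

1. Order the three single alanine variants, the three doubles and the triple together. Plan on the triple as your process control, pending the checks below.
2. Add a spectrum as soon as each protein leaves the column, keeping bench time the same for all. Divide the variant's A410/A280 by that of a wild type purified alongside it. This estimate of relative occupancy is your best chance of seeing a single variant's spectral defect.
3. Use one reconstitution recipe throughout, desalt, and take second spectra at equal concentrations. Do not be surprised if the singles now overlie the wild type. Include the triple to measure absorbance from nonspecifically bound material.
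4. Begin the malate assays with identical enzyme amounts, graphed on the same scale. Replicate enough to detect a 30% fall, and add more variant only if a trial run is barely measurable.
5. Try several enzyme concentrations and incubation times, because a limiting coupling step can make different rates look alike.
6. Replace the loop cysteine by itself and in combination with the nearest ligand. A much larger loss in the combination would suggest that the loop supplies a backup ligand.
7. Check folding of the multiple variants, for example by circular dichroism. Confirm the cluster type by EPR and by measuring iron and sulfide.

Base the assignment on the early spectra and on a stepwise decline as more cysteines are removed. The precedent for active single variants is slim, and many iron-sulfur enzymes are inactivated by one change, so your pilot must settle that. If you move to whole-cell production, test the variants again there.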